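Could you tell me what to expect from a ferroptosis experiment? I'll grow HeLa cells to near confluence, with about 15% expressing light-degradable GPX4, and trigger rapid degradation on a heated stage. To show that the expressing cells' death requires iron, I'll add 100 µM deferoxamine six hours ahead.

I'd start with whether your inhibitor and its target will ever meet. When something lies between them, the response understates what is there. Deep cells in whole flatworms label weakly for RNA, for instance, possibly because overlying tissue keeps probes out.

Your obstacle is the cell membrane, which deferoxamine crosses badly. Even after six hours, you may see neighbors saved while expressing cells die, probably using their internal iron. You could mistake that for iron independence.

Other groups' results vary, so check in your own dishes. Add a condition with 100 µM 2,2′-bipyridyl, which enters readily, from 30–60 minutes before illumination onward. Include 0.1% DMSO and an unlit bipyridyl dish, and score the two populations separately. If the expressing cells need iron, bipyridyl should protect them too.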